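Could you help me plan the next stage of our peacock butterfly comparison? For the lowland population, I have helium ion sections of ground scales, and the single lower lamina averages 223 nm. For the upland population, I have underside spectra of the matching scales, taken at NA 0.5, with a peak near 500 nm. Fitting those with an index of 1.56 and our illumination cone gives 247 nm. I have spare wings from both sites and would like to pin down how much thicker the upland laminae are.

One population was sectioned and the other was measured optically, and that alone could produce your 24 nm difference. A lamina's peaks and troughs commonly appear 40–80 nm redder than its section predicts, so a spectral fit comes out 20–25 nm high. Your upland scales might well section at 222–227 nm, essentially the lowland value.

First, record lowland spectra with identical optics. If they also peak near 500 nm, you have no evidence of thickening.

Next, collect spectra and sections from the same scales at both sites, covering several thicknesses. Make twelve or more edge-on readings across three ground scales per sample. Calculate the average excess of fitted over sectioned thickness, confirm it on samples you did not use, and deduct it from your optical values. This check matters because the effect has not been consistent from lab to lab.

Only then compare the populations. Do not count on imaging corrections to reconcile the methods. A 5° tilt is worth roughly 1 nm, and removing any coating thickness drives them further apart.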